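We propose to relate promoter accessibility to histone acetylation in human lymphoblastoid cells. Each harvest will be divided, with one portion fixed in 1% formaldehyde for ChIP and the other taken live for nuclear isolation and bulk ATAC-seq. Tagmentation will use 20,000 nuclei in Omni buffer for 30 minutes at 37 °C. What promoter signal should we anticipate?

Reviewer's comment: A stock condition alongside a chemical treatment made me pause, since modified material can need different conditions. The repair enzyme APE1, for example, barely cuts peptide-bearing DNA lesions in its standard buffer, yet cuts them at low magnesium and slightly acidic pH. The corresponding trouble in ATAC-seq requires crosslinked nuclei, which give about 1.5-fold better transcription start site enrichment at 55 °C than at 37 °C.

Here, however, the formaldehyde goes only to the ChIP portion. The transposase meets native nuclei, for which 37 °C gives the higher enrichment of the two temperatures. Expect strong promoter peaks, and keep the 30 minutes at 37 °C as written.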